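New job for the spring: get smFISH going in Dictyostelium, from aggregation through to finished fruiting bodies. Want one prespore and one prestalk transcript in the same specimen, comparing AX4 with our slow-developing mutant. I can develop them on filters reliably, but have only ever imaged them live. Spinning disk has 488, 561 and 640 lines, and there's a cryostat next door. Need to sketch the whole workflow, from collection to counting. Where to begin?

Begin with pspA (prespore) and ecmA (prestalk) on dissociated AX4 slug cells, then move to cryosections for the series. Aim for 30 to 48 oligos each, in the 561 and 640 channels. Check designs early, because AT-rich sequence and ecmA repeats limit your choices. Without a 405 line, use a green DNA stain.

Collect mounds, tipped mounds, slugs, culminants and fruiting bodies, roughly every three to four hours from 8 to 24 hours in AX4. Match the mutant by morphology, recording the time, across three independent developments.

Fix on the filter in 4% formaldehyde for 30 to 60 minutes, wetting from below first. Cryoprotect in 30% sucrose, embed in OCT and cut 10 µm sections onto charged slides, with both strains on each. Permeabilize in 70% ethanol overnight, hybridize overnight at 37°C in 10% formamide, 2× SSC and 10% dextran sulfate, then wash twice for 30 minutes.

Take 0.3 µm stacks with a 60× or 100× oil objective, and count with FISH-quant, setting thresholds against vegetative cells and no-probe sections. These transcripts can be too crowded to resolve, so also measure intensity and positive cell fractions along the axis.

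Mature spores and stalk have cellulose walls, so check access with a poly(dT) probe before trusting negatives. If sections are too dim, switch to HCR.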